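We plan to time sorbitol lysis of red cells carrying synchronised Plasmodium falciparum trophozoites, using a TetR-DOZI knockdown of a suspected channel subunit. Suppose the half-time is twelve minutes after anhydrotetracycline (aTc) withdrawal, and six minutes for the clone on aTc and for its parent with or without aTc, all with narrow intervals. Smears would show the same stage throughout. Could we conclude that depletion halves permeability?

Best answer: Most people would ask whether the depleted parasites are simply younger and so less permeable, but your smears would dispose of that.

The subtler issue is measuring against something that has already been altered. When a reference shares part of the defect, that part cancels and the effect shrinks. A TetR-DOZI clone can be in this state on aTc despite healthy growth, probably because translation isn't fully restored.

For this to distort your answer, the clone on aTc would have to be less permeable than its parent. In your supposition, both lyse in six minutes. The parent's indifference to aTc also shows that the compound isn't moving the readout.

So yes, the ordinary two-arm comparison holds. Take permeability as the reciprocal of the half-time, and divide the withdrawn value by the value on aTc. Report the resulting 0.5, with its confidence interval, as the fraction of normal permeability remaining.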